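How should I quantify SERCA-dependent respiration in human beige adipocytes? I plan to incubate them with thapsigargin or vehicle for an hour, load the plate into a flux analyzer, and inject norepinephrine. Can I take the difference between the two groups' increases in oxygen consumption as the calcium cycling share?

**Best answer:** That difference can mislead. In primary mouse UCP1-knockout brown adipocytes, thapsigargin lifts resting respiration without lowering the isoproterenol peak, so the increase shrinks and mimics inhibition. Whether human beige cells do this is an open question, so check yours.

Record resting respiration, inject thapsigargin or vehicle, read for an hour, and add norepinephrine. Calculate both peak minus pre-drug baseline and peak minus post-drug baseline. If the baseline stays put, either works. If it climbs while the peak holds, report both, and run SERCA2 knockdown and calcium chelation before assigning any share.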